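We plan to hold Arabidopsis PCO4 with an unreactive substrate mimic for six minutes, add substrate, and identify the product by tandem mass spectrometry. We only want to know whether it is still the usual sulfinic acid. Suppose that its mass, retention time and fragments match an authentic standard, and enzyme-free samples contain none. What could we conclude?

Oxidation by air is the obvious objection, but your enzyme-free samples would dispose of it.

Exposing an enzyme to a false substrate beforehand can affect how it later handles the true one. PCO4 can become several times faster, probably through a persistent change of shape, which is why inhibitor screens should deliver mimic and substrate together. That acceleration may well happen in your tubes.

It can only mislead you, however, if the conclusion depends on how quickly product accumulates. Yours depends on what the product is, and a molecule has the same mass and fragments however fast it was made. Run the experiment as described. Given that match, you can conclude that PCO4 still makes the usual sulfinic acid in the mimic's presence.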